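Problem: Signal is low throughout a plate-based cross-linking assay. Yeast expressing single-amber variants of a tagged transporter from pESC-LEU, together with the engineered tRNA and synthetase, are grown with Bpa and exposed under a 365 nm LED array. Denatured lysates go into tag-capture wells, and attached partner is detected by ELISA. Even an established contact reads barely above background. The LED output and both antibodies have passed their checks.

A well gives signal when a transporter molecule has received Bpa during translation, bonded to its partner under light, and been captured. Molecules without Bpa cannot make that bond, so longer illumination will not rescue them.

Likely cause: The LEU2 marker region of pESC-LEU includes a leucine tRNA gene that is reported to greatly diminish Bpa incorporation. Every variant shares the backbone, so the whole plate would be affected. Whether the extra tRNA misreads amber codons or interferes with the engineered tRNA is unknown.

Remedy: Correct the vector before adjusting the assay.

1. Find the tRNA gene in the sequence, even if the map shows nothing. It begins 463 nucleotides upstream of the LEU2 start codon.
2. Check the whole plasmid for HpaI and SfoI sites. If they occur only in this gene, cut with both enzymes, purify the large fragment, and ligate its blunt ends. Otherwise, remove the gene by inverse PCR, leaving the LEU2 promoter intact.
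3. Sequence across the deletion and confirm that transformants grow on medium lacking leucine.
4. Rebuild the variants from a repaired parent with a C-terminal tag and a non-amber stop codon. Keep the parent as a control.
5. Grow a few variants with and without 0.5 mM Bpa and blot for full-length protein. A strong band without Bpa indicates readthrough. Transport activity alone does not demonstrate incorporation.
6. Retest the established contact, requiring signal that depends on both Bpa and light. A reasonable starting dose is 54 kJ per square meter over 15 minutes on ice. Interpret negative wells only after this control passes, allowing for Bpa's reach of about 3 angstroms.

Limits: Support for this cause is qualitative and confined to one multicopy vector. Confirm it by running the same variant on stock and repaired backbones in adjacent wells. If you switch to another LEU2 vector, inspect it for the same gene. Interference on low-copy vectors is plausible but untested, and vectors without the gene need no repair.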